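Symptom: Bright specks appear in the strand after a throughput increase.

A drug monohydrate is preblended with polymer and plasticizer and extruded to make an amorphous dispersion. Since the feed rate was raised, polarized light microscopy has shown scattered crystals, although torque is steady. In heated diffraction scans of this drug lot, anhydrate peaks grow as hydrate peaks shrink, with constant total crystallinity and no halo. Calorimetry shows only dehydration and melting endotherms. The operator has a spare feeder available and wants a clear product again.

The likely cause is incomplete dissolution. Preblending wastes an opportunity when a hydrate loses water, becomes briefly disordered, and recrystallizes before the polymer can take it up. Such a drug is better fed into premelted, cooled polymer just ahead of a kneading block. This lot, however, passes directly from one crystal form to another, as its constant crystallinity shows. There is no disordered stage to catch, and a cooler melt would only slow dissolution. Keep the preblend and make the ordinary adjustments.

1. Verify the feeder calibration and blend uniformity. A faster feed can surge, and pockets rich in drug take longer to dissolve. Sieve out or break up any lumps.

2. Return to the previous throughput. Raising the feed rate generally shortens residence time, so the largest crystals may now reach the die undissolved. Let the machine settle before sampling.

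3. Measure the actual melt temperature. If you need the higher output, raise the mixing zones in small steps, staying below the temperatures at which the drug or carrier degrades.

4. Add kneading if specks remain, and watch both torque and shear heating. Finer drug powder also dissolves sooner. Change one thing at a time so that you can tell what helped.

5. Check that the vent is clear. More hydrate per minute releases more water, which can leave bubbles in the strand.

6. Reduce the drug loading if extra time, heat and mixing do not clear the product. The formulation may be close to the amount that the polymer can dissolve.

7. Inspect several lengths of strand between crossed polarizers after each change, because diffraction and calorimetry can overlook sparse crystals.

8. Assay the final product for drug content, degradation products and residual water. Test dissolution and storage stability before adopting the new settings.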